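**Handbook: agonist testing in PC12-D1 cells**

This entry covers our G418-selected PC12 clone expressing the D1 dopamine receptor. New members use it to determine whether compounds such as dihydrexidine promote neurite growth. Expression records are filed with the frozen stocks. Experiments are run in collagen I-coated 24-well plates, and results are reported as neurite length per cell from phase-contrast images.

Culture this clone in haloperidol and assay it in reserpine. Even selected D1 cells form neurites in plain medium, apparently through their own dopamine, and this background can mask an agonist.

1. **Passage and seed with 10 µM haloperidol.** It blocks D1 so that neurites do not accumulate beforehand.
2. **Wash thoroughly one day after seeding.** Carryover reduces apparent agonist potency.
3. **Keep 10 µM reserpine in test and vehicle wells from then on.** It empties dopamine stores. Omitting it allows spontaneous growth to return.
4. **Add compounds, including a 10 µM SKF81297 control.** Regrowth in this control shows that toxicity alone does not explain quiet vehicle wells.
5. **Image after 48–72 hours and subtract the reserpine plus vehicle value.** The remainder is the response to the added compound.
6. **Run untreated parental and D1 wells, plus D1 wells with 10 µM SCH-23390 alone.** These reveal the background's size and its dependence on D1.

The doses rest on one engineered line and are unvalidated for potency ranking. Establish washes and any reserpine pretreatment on a practice plate.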